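Can a signal change for more reasons than its label admits? Chemists estimate hydrogen bonding from the fading of an infrared band belonging to unbonded amides. When light oxidises triarylamine amides, a few radicals also weaken that band, probably by associating with many neutral molecules. Bonding is overestimated, as any process will be when it gets sole credit for a shared signal. Users of our plate readers should bear this in mind.

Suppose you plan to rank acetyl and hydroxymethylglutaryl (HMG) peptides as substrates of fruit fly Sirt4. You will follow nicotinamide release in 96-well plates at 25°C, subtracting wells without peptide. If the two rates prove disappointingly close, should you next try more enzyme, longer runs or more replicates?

All three would refine a total that two reactions can feed, leaving any bias intact. Nicotinamide corresponds to the fading band, deacylation to bonding, and NAD⁺ hydrolysis to the radicals' contribution.

In the Sirt4 system where this is known, HMG peptide is a real substrate but also provokes hydrolysis, which peptide-free wells cannot reproduce. Only about 40% of its nicotinamide reflects deacylation, whereas acetyl peptide gives about 1:1. If the fly enzyme behaves similarly, which needs checking, a tie would conceal faster deacetylation.

Bring us starting and final aliquots of both reactions, quenched with equal volumes of 0.5% trifluoroacetic acid. We will quantify modified and unmodified peptide against standards by LC-MS. Divide product formed by net nicotinamide, multiply each rate by its own fraction, and then rank them.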